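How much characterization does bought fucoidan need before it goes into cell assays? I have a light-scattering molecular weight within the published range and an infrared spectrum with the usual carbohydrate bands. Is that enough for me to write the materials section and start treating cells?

No, because a powder with no detectable fucoidan can give both results. Even mannitol absorbs in the carbohydrate region, and size does not identify a substance.

Confirm fucose and sulfate in every lot first. Look for the sulfate band at 1210–1260 cm⁻¹, check by acid hydrolysis and sugar chromatography that fucose is a major component, and measure sulfur by elemental analysis. Independent data for your exact lot will also do. Replace the powder if either is missing. Meanwhile, write "sold as fucoidan, identity unverified," with the lot and mass concentration, and omit molarity.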